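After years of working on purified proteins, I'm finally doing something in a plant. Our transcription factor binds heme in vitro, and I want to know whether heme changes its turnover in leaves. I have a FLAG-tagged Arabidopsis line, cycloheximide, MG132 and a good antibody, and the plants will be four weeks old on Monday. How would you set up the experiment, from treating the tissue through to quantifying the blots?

I'd run a cycloheximide chase in leaf discs, raising heme with its precursor 5-aminolevulinic acid (ALA) and lowering it with the synthesis inhibitor gabaculine. Bathing discs in hemin can leave labile heme unchanged, probably through poor uptake. Cut 6 mm discs from matched leaves, pool and randomize them, and float them overnight on half-strength MS so the wound response subsides. Allow eight discs per sample.

Treat for 24 hours with vehicle, 1 mM ALA or 500 µM gabaculine in 20 mM Tris, pH 7.4. Keep all discs dark throughout, since ALA makes them light sensitive. Vacuum infiltrate with 50 µM MG132 or DMSO and wait an hour. Then infiltrate 200 µM cycloheximide, maintaining all treatments and matching solvents. Properly infiltrated discs turn dark and translucent. Blot dry and freeze at 0, 0.5, 1, 2, 4 and 8 hours. Use Monday's plants as a pilot to adjust that window.

Grind frozen, heat in SDS sample buffer, and load equal amounts, including wild type to identify nonspecific bands. Check linearity with a dilution series, and keep compared treatments on one membrane.

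Normalize FLAG to total protein stain, then to each treatment's time zero. Fit log intensity against time and compare decay rates across at least three independent batches, reporting half-lives.

Faster loss with ALA that MG132 prevents supports proteasomal turnover, and slower loss with gabaculine strengthens the link to heme. Overnight 0.5 mM succinylacetone is another way to deplete it. Responses to these treatments and hemin can vary, so check yours with a labile heme sensor such as HS1. If turnover doesn't change, the protein may be already loaded or confined to the nucleus, where heme shifts little.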